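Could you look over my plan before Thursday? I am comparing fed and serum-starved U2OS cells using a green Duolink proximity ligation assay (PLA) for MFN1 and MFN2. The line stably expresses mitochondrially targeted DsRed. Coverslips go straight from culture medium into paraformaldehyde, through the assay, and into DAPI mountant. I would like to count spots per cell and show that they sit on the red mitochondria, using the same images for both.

Go ahead with one set of coverslips. Counting and localization need separate sets when live cells are loaded with MitoTracker Red CM-H2XRos, because that dye can reduce the number of PLA spots detected. Your red signal comes from an expressed protein and you load no dye, so that concern does not apply.

Acquire whole-cell z-stacks, count spots in maximum projections using one threshold set from your negative controls, and divide by the number of nuclei. Judge overlap with DsRed in single planes of those stacks, since projections can create false overlap.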